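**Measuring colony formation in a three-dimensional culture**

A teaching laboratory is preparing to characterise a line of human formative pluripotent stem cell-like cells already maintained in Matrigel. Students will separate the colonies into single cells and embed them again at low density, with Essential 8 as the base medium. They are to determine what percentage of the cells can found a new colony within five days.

The outcome depends heavily on the seeding medium. Although the ROCK inhibitor Y-27632 is the usual protection in flat culture, sparse single cells in Matrigel with Essential 8 and IWP2 die despite it. A sound line can thus seem barely able to clone. Supplying albumin too gives survival comparable to that with CloneR, for reasons that remain unknown. Because laboratories report differing results, the procedure includes a check on the line in hand.

1. For every 10 mL of medium, dissolve 100 mg of human serum albumin in complete Essential 8, giving 1%, and filter-sterilise the solution.
2. Add 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2, for final concentrations of 10 µM and 2 µM. IWP2 maintains colony shape and suppresses mesodermal differentiation.
3. Prepare a comparison medium that lacks only the albumin.
4. Dissociate and count the cells. Resuspend a portion in each medium at 3,000 cells per 100 µL.
5. Mix 100 µL of suspension with 100 µL of Matrigel for each 35 mm dish. Prepare three dishes per medium from the same Matrigel lot.
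6. Allow the gel to set for 30–60 minutes at 37°C, then add 3 mL of the corresponding medium.
7. Keep all supplements present for the full five days.
8. Count colonies on day 5, calculate percentage cloning efficiency as 100 × colonies / 3,000, and average each set.

Good growth in both sets means that albumin can be omitted. Poor growth in both calls for trying 10% CloneR in place of albumin and Y-27632, and for reviewing dissociation, density and the Matrigel lot. The benefit is known at this density and duration, so check again before relying on it in denser cultures or cells fresh from flat plates.

Unless the comparison indicates otherwise, make 1% human serum albumin plus 10 µM Y-27632 the standard for this assay.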